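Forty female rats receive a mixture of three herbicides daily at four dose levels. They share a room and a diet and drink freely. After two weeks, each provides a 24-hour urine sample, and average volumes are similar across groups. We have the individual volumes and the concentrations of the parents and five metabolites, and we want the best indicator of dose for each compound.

Before multiplying by volume, measure how strongly concentration depends on it. Centre log concentration and log volume within dose groups, giving c and v, and calculate b = Cov(c,v)/Var(v).

Since amount is concentration times volume, its log residual is c + v. Therefore:

Var(c + v) = Var(c) + (1 + 2b)Var(v).

Scatter shrinks only when b < −0.5. Dilution pulls b toward −1, whereas collection losses and flow-independent concentrations pull it toward zero. With uniform housing, most analytes can therefore worsen. Limited evidence suggests polar metabolites gain merely hundredths of R², if anything. Keep concentration unless bootstrapping rats within groups confirms a gain.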